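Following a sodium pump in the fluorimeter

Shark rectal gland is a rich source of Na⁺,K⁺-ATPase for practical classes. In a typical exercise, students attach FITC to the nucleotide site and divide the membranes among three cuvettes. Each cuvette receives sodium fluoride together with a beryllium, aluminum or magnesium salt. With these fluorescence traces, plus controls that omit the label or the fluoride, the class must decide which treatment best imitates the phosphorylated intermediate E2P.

Do not rank all three traces. Aluminum fluoride can dim FITC nonspecifically, overwhelming conformational signals of under a tenth. Both controls miss this because neither brings dye and complex together. Reserve that state for structural methods.

Prepare genuine E2P with 5 mM MgCl₂ and 5 mM phosphate. Express its response, and those to beryllium and magnesium fluoride, as percentage changes from baseline, then compare sign and size. The interference is known from the gastric enzyme, so check the shark preparation by adding each mixture to free dye and denatured labeled membranes.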